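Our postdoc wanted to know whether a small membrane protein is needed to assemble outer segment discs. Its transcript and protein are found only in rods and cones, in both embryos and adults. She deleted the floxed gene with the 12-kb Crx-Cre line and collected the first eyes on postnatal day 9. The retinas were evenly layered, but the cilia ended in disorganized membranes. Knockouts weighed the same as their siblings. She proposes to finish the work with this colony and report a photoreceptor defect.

Her proposal is sound. The 12-kb line becomes a liability when the target is also needed in the pigment epithelium or brain, where this Cre is active too. For an essential, ubiquitous gene, that can mean whorled retinas and sick animals, and the 219-kb BAC-Crx-Cre would be the right choice. Her gene is expressed only in photoreceptors. Other cells lose a gene they do not use, so there is no reason to rebuild the colony.

She should continue in the ordinary way.

1. Breed Cre-positive flox/+ mice with flox/flox mice. If the loci are unlinked, a quarter of the offspring should be knockouts and another quarter Cre-negative flox/flox controls. Fertile knockouts mated to flox/flox partners will raise each share to half.
2. Include some Cre-positive animals without floxed alleles to control for the transgene itself.
3. Stain knockout and control sections together, confirming that the protein is absent from both rods and cones and noting any patches that escaped deletion.
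4. Extend the day 9 series across several litters. Examine layering by histology, and image basal bodies, connecting cilia, and nascent discs by electron microscopy at matched retinal positions.
5. Record dark-adapted and light-adapted electroretinograms near day 15.
6. Count rows of photoreceptor nuclei near day 17. This shows how much cell loss accompanies the functional defect, which a flat recording at four weeks could not tell her.
7. Score the images without knowing the genotypes, and use the animal as the unit of analysis.

If the abnormal discs appear consistently in knockouts before substantial cell death, and the controls are normal, she can conclude that photoreceptors require the protein for disc assembly.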